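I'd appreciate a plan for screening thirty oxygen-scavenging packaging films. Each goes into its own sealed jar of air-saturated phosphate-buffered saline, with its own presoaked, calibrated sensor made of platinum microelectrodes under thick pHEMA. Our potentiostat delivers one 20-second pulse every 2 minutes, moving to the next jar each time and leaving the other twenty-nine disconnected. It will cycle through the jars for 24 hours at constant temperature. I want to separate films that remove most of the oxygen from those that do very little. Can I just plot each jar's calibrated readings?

Yes, you can plot them directly. Sensors of this kind give a misleading trend when the same electrode is pulsed frequently. At one pulse every 2 minutes in air-saturated buffer, the signal grows by around two thirds in a day.

In your rig, 2 minutes is the time between jars. A circuit of thirty jars takes 60 minutes, so each sensor receives one pulse an hour and rests for the remainder. Neither its platinum nor its coating experiences the pulses delivered in the other jars. That is already the right schedule for following a slow trend.

1. Run the rotation for 24 hours as you have programmed it.
2. Average the current over the closing 5 seconds of each pulse.
3. Sort the readings by jar, and convert them to oxygen with that sensor's calibration.
4. Plot each jar's 24 values against the times at which they were taken.

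Read the falling curves as oxygen removal, and shortlist the films whose jars have lost most of their oxygen by the final circuit.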